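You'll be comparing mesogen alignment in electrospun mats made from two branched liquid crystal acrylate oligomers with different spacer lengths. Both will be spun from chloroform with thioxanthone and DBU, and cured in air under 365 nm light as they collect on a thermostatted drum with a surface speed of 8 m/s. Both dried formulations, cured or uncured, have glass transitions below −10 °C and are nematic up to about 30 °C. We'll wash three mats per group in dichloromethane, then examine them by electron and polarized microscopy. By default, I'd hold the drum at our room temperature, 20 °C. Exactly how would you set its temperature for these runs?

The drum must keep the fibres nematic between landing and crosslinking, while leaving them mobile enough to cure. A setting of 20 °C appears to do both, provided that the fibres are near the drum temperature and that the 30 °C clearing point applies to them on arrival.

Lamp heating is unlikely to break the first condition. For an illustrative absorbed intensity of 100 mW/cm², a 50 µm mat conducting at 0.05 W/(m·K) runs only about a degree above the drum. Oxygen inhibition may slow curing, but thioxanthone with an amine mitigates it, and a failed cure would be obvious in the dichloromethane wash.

The second condition depends on whether chloroform lingers, since retained solvent would lower the clearing point. It is very volatile, and a fine jet should lose most of it in flight. For a fibre radius of a micrometre and an assumed diffusivity of 10⁻¹² to 10⁻¹¹ m²/s, the remainder leaves in about a second or less. With glass transitions below −10 °C there is no glassy skin to trap it, and a surface moving at 8 m/s is well ventilated. The dried transitions are therefore a reasonable guide to the material curing on the drum.

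Both formulations clear near 30 °C, cured or uncured, so a shared setting puts them equally far into the nematic phase throughout the reaction. Warming might hasten cure, but it would use up the ten-degree margin, and beyond that the network would form while isotropic, losing the alignment being compared. Chilling would slow drying and cure and invite condensation, without making the comparison fairer.

Hold the drum at 20 °C throughout collection and curing for all six mats, then wash and examine them as planned.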